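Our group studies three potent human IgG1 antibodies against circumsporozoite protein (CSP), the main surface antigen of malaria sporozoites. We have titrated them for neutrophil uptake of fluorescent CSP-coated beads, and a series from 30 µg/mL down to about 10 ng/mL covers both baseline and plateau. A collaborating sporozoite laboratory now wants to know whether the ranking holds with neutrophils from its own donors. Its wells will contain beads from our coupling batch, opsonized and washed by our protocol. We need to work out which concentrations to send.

The concentration at which an antibody drives uptake depends on the particle it coats. The choice of range follows from this in five steps.

1. A neutrophil engulfs a particle when bound IgG clusters enough Fc receptors. The dose needed therefore reflects how much antibody the surface captures, how that antibody is arranged, and how much survives handling.

2. Changing the surface or the handling can consequently move the curve. Live sporozoites carry dense, repetitive native CSP, and potent antibodies can drive their uptake at a few ng/mL while needing about 1 µg/mL on beads. The evidence for this gap is limited and its mechanism is unproven, but it justifies starting a live titration near the bead floor, around 100 ng/mL, and diluting through three to four logs.

3. Here the collaborators will use beads from the same coupling batch, with the same washes. Neither the surface nor the handling changes, so there is no reason for that downward shift. New donors may alter the height of the curve and move it somewhat, but the existing titration remains the best guide.

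4. The series should therefore span the established range. With a top dose of 30 µg/mL and fivefold steps, the concentration at point n is 30 ÷ 5^(n − 1). Six points give 30, 6, 1.2, 0.24, 0.048 and 0.0096 µg/mL. A series centered on a few ng/mL would leave most of these wells at background.

5. Because donors differ, antibodies should be compared within each donor. Run all three on the same plate, keeping volume, bead count and neutrophil count fixed. Include no-antibody and irrelevant IgG1 controls, subtract the no-antibody background, and rank by area under the curve against log concentration.

Send the usual bead series, and confirm on the first plate that it still reaches both baseline and plateau.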